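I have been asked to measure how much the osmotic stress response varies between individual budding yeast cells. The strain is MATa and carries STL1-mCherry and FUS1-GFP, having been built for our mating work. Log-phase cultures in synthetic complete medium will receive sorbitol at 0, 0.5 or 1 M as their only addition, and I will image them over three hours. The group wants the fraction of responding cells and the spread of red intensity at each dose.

This strain makes me think about the choice of osmolyte. When yeast receive high-dose alpha factor together with 1 M sorbitol, roughly a third can die within two hours. Dead cells can fluoresce red and pass for cells that activated only the stress pathway. For that combination I would choose 0.75 M KCl, which kills far fewer, and check viability with methylene blue.

However, sorbitol is the only addition here. The strain carries a mating reporter, but nobody is giving it pheromone, and yeast normally tolerate these sorbitol concentrations well. I have no reason to change the osmolyte or add a pilot of combined treatments, so I will run the experiment as requested.

1. I will prepare normal-strength synthetic complete medium containing 2 M sorbitol, which is 3.64 g in a final volume of 10 mL. Diluting some of it with an equal volume of plain medium gives a 1 M stock.

2. I will grow three independent cultures to log phase, along with the reporter-free parent for background measurements.

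3. I will image each culture before treatment, then mix portions 1:1 with prewarmed plain medium or either stock to reach 0, 0.5 and 1 M.

4. I will image fresh fields every 30 minutes for three hours at fixed exposure settings, which allows time for mCherry to mature.

5. I will outline several hundred cells per sample in brightfield, remove debris and badly segmented objects as usual, and subtract the parent's background.

6. I will count a cell as responding if its red signal exceeds the 99th percentile of the untreated reporter strain. For spread, I will divide the standard deviation of red intensity by its mean.

I will report both quantities by dose and time, with the variation between cultures, and read the red signal as ordinary STL1 reporter induction.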